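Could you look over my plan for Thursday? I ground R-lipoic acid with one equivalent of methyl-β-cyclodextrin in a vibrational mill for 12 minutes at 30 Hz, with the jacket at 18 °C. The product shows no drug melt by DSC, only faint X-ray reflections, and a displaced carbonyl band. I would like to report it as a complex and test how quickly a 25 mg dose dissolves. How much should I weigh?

Find out how much drug survived first. Ball impacts may destroy a large share despite the jacket, and all three signals can look the same afterwards. Sonicate several portions, plus an unmilled control, in equal volumes of methanol and water. Filter and quantify by HPLC at 215 nm. Weigh 25 mg divided by the measured mass fraction of intact drug, since losses are too poorly mapped to predict. If content stays well short after longer extraction and counting jar rinses, try spray-drying or freeze-drying and assay again. Inclusion needs separate evidence.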